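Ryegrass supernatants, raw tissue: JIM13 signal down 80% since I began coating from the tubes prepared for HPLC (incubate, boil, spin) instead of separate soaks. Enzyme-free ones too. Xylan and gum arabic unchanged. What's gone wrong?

The boil is the likeliest culprit, as even 5 minutes at 95 °C can remove much of the soluble arabinogalactan signal from raw grass. The loss in enzyme-free tubes rules out your added enzyme, and steady gum arabic says JIM13 and the detection are working. I'd consider these causes, in order:

1. The arabinogalactans are ending up in the pellet, probably because they are attached to proteins that coagulate on boiling. If so, removing the tissue before boiling won't protect them. Withdraw the ELISA portion after incubation, chill it, spin it cold and freeze the supernatant, then boil the rest for HPLC.

2. They are still dissolved but coat poorly. Boiling tissue can release material that competes for the plastic, or alter the protein that helps them stick. Sampling before the boil fixes this too, and further dilution may relieve competition.

3. The HPLC incubation extracts less than your soaks did. If the buffer, time, temperature or tissue loading differs, match the old conditions.

To separate these, split one enzyme-free incubation three ways. Spin one portion without heating, spin another and then boil and respin its supernatant, and boil the third with the tissue as you do now. Coat each at your usual dilution and at fivefold and 25-fold beyond it, alongside an old-style soak.

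If the unheated portion matches the soak, you have your fix. A loss in both boiled portions means heating the liquid is enough, whereas a loss only with tissue present implicates the solids. Signal that recovers on dilution suggests competition. If even the unheated portion is low, look at the incubation and return to separate soaks meanwhile.

Unboiled digests still contain active enzyme, so keep them on ice, freeze single-use aliquots and coat overnight at 4 °C, treating the controls identically. If you need a firmer stop, try a brief pH shift on a spare sample first.

I'd rerun the affected JIM13 measurements, and any for rhamnogalacturonan-I, which can drop too, rather than apply a correction factor, because the loss may vary between samples.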